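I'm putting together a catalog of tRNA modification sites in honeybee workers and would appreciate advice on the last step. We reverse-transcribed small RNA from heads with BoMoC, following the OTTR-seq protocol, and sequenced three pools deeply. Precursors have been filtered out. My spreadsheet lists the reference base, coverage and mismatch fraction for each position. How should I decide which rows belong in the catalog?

Most people would keep significant rows above 5%, but that can admit many unmodified Gs and Cs. Their background runs high with this protocol, and deep sequencing makes reproducible noise significant. Instead, group rows by reference base and test against each group's 75th percentile. Among rows with adjusted p < 0.05, accept G/C above 10% and A/U above 5%, and list the remainder as moderate-confidence. These starting values come from archaea, so graph the bee rates for each base, excluding known modifications, and go higher wherever background commonly exceeds them.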